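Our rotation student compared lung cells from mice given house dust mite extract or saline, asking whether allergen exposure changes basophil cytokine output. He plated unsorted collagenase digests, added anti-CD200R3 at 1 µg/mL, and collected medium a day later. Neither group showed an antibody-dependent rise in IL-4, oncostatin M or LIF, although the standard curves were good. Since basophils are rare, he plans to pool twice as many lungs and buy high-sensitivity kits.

He should try a different antibody before using more mice or money. A mouse's lungs yield only around twenty thousand basophils, but an unsorted digest can still give measurable release. The likelier weakness is anti-CD200R3 (Ba13), which at this concentration can be ineffective in lung digests despite basophil Cd200r3 expression. Anti-FcεRIα (MAR-1) triggers all three cytokines with no need for IL-3 or IgE pretreatment.

His harvest was also too late for LIF, which returns to control levels by 24 hours. Sampling at 3 hours captures all three against a quieter baseline.

For the repeat, he should perfuse and mince the lungs and give them 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV plus 100 µg/mL DNase I. At the half hour, he should disperse the tissue through an 18-gauge needle. After 70 µm filtration and red cell lysis, each well of a 96-well plate gets one million cells in 200 µL DMEM with serum. He then adds 1 µg/mL MAR-1, isotype antibody or nothing, and removes supernatants for ELISA 3 hours later. IL-4 exceeding isotype indicates activation.

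Both exposure groups need their own isotype wells and basophil counts. Dust mite can increase resting and stimulated oncostatin M without adding basophils, so a shared baseline would mislead.

He should also stain for c-Kit-positive mast cells and check eosinophils for FcεRIα. Even clean staining leaves the source provisional until he depletes or purifies basophils, since neutrophils transcribe Osm and MAR-1 recognizes some Fcγ receptors.

The antibody difference is unexplained and is not seen consistently across labs, so he should keep a few Ba13 wells to check it. If they stay flat beside responding MAR-1 wells, the stimulus is the problem. Higher doses, plate coating or priming might help Ba13, but each would need piloting against MAR-1.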